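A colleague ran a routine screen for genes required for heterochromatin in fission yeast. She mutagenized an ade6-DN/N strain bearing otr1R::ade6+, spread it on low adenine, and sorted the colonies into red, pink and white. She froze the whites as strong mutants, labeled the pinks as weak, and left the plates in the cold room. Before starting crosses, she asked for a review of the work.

She should retrieve those plates, because the colonies labeled weak are her likeliest hits. Her sorting assumes that losing all heterochromatin makes a colony white. That is roughly true with ade6-m210, where clr4∆ is only faintly pink. With ade6-DN/N, however, clr4∆ is distinctly pink despite lacking H3K9 methylation altogether.

Her frozen whites may include transcription mutants, chaperone mutants that retain subtelomeric heterochromatin, or cells that have silenced a pigment gene such as ade5. RT-qPCR of the reporter would show whether they are desilenced at all.

She should grow the parent and clr4∆, both with her reporter and ade6 allele, under the original screening conditions. Not every lab sees the same color pattern, so this check is essential. She should then pick colonies matching clr4∆ and restreak them alongside both strains.

Color will only enrich for hits, and RNAi mutants are pink too. Before crossing, she should look for strongly raised tlh or cenH RNA, then confirm by ChIP that H3K9me2 is at background at both dg and tlh.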